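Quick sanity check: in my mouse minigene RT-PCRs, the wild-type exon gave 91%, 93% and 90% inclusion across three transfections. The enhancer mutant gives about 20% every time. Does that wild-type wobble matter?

No, that wobble doesn't matter. A range of 90 to 93% across three transfections is tight for a minigene RT-PCR, and small differences in transfection, amplification and band quantification easily account for it. Your wild type averages about 91% with a standard deviation of about 1.5 points, while the mutant sits roughly 70 points lower. That is a large, reproducible effect, and I wouldn't repeat anything to tidy it up.

For writing it up, I'd do the following:

- Plot all three points for each construct with the mean and standard deviation, next to a representative gel. Count each independent transfection as one replicate, averaging any repeat PCRs from the same RNA.
- If you need a test, Welch's t-test on the inclusion values is adequate, or a paired test if wild type and mutant were run side by side on separate days. Avoid Mann-Whitney, which can't reach two-sided significance with three per group, however large the difference.
- State how you calculated inclusion, normally the included product divided by the sum of included and skipped products. With an intercalating stain, divide each band's intensity by its length first, since longer products bind more dye. That may shift the percentages a little, but won't change the conclusion.

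If you go on to test more mutants, keep the wild type in every batch as your reference. At over 90% it has little room to rise, so it's a good background for detecting loss of enhancer activity but a poor one for detecting gains. Your 20% mutant is the better starting point for rescue experiments, such as putting the enhancer back elsewhere in the exon. That would also help show that the skipping comes from losing an enhancer, as opposed to accidentally creating a silencer.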